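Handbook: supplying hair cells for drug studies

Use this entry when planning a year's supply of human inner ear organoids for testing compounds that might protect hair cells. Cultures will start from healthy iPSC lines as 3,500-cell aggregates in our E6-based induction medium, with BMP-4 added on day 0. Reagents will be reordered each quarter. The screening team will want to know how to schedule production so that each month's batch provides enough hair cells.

Schedule a calibration for every BMP-4 lot, because hair cell supply depends on otic induction.

1. Run zero plus twofold steps from 0.625 to 20 ng/mL, since a replacement lot may need up to sixteenfold more or less.
2. Measure the day 3 outer epithelium, seeking about 36 µm. Higher doses make it thinner.
3. Count aggregates with CDH1, TFAP2A and SOX10 positive vesicles in all groups on day 21, as the target's reliability differs between labs.
4. Start production at the best-staining dose. Healthy lines can share it, so use it for each, confirming by stain.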